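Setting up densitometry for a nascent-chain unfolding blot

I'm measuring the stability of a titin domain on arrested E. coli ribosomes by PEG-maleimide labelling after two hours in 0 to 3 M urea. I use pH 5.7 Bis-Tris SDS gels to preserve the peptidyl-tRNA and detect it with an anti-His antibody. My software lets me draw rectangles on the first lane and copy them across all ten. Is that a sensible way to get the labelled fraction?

Copying the rectangles is what most people try, but it can miss signal. Peptidyl-tRNA can run lower after incubation at intermediate urea concentrations, SDS notwithstanding. This has been seen in just one protein system, so check yours. Run an unlabelled series, with a portion of each sample digested with RNase A after incubation. If digestion levels the bands, the dip depends on tRNA, and you shouldn't interpret it as proteolysis or unfolding. Use the undigested lanes to position each rectangle separately, then calculate labelled/(labelled + unlabelled), provided the species remain resolved.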